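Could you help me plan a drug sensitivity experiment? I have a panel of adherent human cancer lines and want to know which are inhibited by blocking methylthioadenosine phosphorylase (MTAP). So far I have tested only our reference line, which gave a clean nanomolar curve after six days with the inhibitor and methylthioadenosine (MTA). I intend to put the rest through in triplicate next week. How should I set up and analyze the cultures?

Above all, treat the panel for at least 12 days with added MTA. Lines respond at different speeds, and an IC50 can fall a thousandfold or more between early and late readings. A line showing nothing at six days may therefore finish in the nanomolar range. Neither close triplicates nor a good reference curve can tell you that you waited long enough.

1. Set aside any MTAP-deleted lines, because they have no enzyme to inhibit.
2. Prepare a broad dilution series with its lowest dose near 1 nM. Run it with 0, 10 and 20 µM MTA, and include controls without inhibitor for all three. MTA made by the cells diffuses away, so apparent potency depends heavily on how much you supply.
3. Feed with fresh medium, inhibitor and MTA every 48 hours.
4. Take a small sample for a viable count every fourth day, and transfer the remainder to a bigger vessel to keep the controls dividing.
5. For days 4, 8 and 12, calculate treated cells divided by cells in the corresponding MTA-only control, after scaling both for anything discarded. Read the absolute IC50 where that ratio crosses 0.5.
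6. Continue beyond day 12 if the IC50 is still dropping. Midcourse values can jump around, so rerun any that conflict.
7. Quote the exposure time and MTA concentration beside every value. Keep early nonresponders as unresolved candidates, and reject a line or adopt it as a negative control only if it never responds during the whole course.

You could also blot for MTAP around day 4. Slow responders may raise the protein and temporarily cushion the inhibition, although this is an unproven explanation and no substitute for waiting. The schedule itself has limited support, mainly from prostate cells, which produce abundant polyamines. Check that it suits your lines by seeing whether their IC50s level off.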